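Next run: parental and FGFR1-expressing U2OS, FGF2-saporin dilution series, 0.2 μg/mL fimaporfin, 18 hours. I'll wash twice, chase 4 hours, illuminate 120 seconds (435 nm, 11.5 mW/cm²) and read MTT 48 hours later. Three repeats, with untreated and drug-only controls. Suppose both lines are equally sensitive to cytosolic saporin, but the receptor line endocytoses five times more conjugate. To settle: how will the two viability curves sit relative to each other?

Saporin has to reach the cytosol to kill, and most endocytosed conjugate stays trapped in vesicles. Fimaporfin sits in those vesicle membranes and damages them on illumination, releasing the contents. With the same photosensitizer loading and light exposure, the two lines should release a similar fraction. The receptor line will therefore get about five times as much cytosolic saporin at a given concentration, over the range where uptake is proportional to dose.

Could the blue light itself affect viability or uptake enough to distort this? The dose is 11.5 mW/cm² × 120 seconds, or about 1.4 J/cm², whereas appreciable killing of unsensitized cells generally takes roughly tens of J/cm². Neither protein absorbs meaningfully at 435 nm, and the conjugate is washed off four hours before illumination, so loading is already over. Both lines also get the same exposure. Light alone will neither create nor erase the gap.

Fimaporfin plus light may cost some viability even at the lowest conjugate doses, but that lowers both upper plateaus similarly. Since the lines are equally sensitive to cytosolic saporin, the parental cells simply need five times more conjugate for the same effect.

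On a log concentration axis, I expect two roughly parallel sigmoid curves, together at very low doses and converging again if both reach maximal killing. The FGFR1 curve will lie about 0.7 log units to the left, with an IC50 roughly one fifth of the parental value.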